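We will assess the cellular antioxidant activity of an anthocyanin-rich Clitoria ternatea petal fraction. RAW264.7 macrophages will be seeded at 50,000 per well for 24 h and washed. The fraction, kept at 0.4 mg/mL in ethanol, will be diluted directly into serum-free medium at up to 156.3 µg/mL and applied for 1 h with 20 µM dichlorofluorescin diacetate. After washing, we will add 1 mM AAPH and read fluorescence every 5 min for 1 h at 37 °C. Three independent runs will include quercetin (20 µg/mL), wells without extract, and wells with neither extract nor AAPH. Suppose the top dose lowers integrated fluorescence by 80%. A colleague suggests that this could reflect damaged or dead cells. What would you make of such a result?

I would not accept that result as antioxidant activity. Your colleague is very probably right, and the main cause would be the solvent.

Reaching 156.3 µg/mL from a 400 µg/mL stock means that about 39% of the well is ethanol. Cell assays normally keep it below roughly 0.5–1%. An hour at 39% will permeabilise and kill the macrophages, whatever the anthocyanins do. The signal depends on intact cells cleaving and retaining the probe, so leakage and cell loss during washing could easily explain an 80% fall. Lower doses carry proportionally less ethanol, which could also create a convincing dose-response curve. Neither quercetin nor the extract-free wells would reveal this as planned.

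Dry the fraction and redissolve it in water or medium if it is soluble, or make a stock of at least about 31 mg/mL to keep solvent at 0.5%. Match the solvent in every well and measure viability in parallel, preferably by an ATP assay after washing. Only reductions at doses that preserve viability should count as antioxidant activity.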